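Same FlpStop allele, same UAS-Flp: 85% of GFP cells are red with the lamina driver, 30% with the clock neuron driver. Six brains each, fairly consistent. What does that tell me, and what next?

The clock driver probably makes less Flp, or makes it later, so unflipped cells would dilute phenotypes. But 30% is a lower bound on flipping, since the reporter may stay dark where its host gene is silent.

First, score your existing images by clock subgroup, since 30% could hide one well-labelled cluster. Check whether dark clusters express your gene, especially if it specifies a transmitter, like VGlut. Then stain for tdTomato with anti-DsRed and compare young adults with two-week-olds. More red cells after staining means you were undercounting, while a rise with age suggests slow flipping.

To boost flipping, add a second UAS-Flp or use a stronger driver, such as tim-GAL4. Rearing at 29°C can help, with matched controls. If nothing changes, cross the driver to a FlpStop allele of a gene these neurons express, where good labelling would implicate your locus.

For cellular readouts, 30% is workable, but check by orientation-specific PCR on sorted cells that non-red neighbours are unflipped before using them as comparisons. For behaviour, I'd switch to cell-specific CRISPR if flipping stays low.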